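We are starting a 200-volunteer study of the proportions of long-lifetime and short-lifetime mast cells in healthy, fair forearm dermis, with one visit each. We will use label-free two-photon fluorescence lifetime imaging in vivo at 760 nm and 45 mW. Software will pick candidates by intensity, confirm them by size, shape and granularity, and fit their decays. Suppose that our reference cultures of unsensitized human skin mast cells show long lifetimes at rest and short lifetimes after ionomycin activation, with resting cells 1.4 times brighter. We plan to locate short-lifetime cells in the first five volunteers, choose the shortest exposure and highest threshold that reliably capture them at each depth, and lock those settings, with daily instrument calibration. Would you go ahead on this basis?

Your logic is that short-lifetime cells are the dimmer class, so settings that capture them will capture the rest. If that ordering holds in skin, it works. But suppose the study returned mostly short-lifetime cells. Could we tell that from long-lifetime cells having fallen below the threshold? Morphology and decay fitting only see candidates that have already passed, so we couldn't.

Drift is covered by daily calibration, and attenuation is largely handled by setting each depth separately in fair skin. Neither tests the brightness ordering, which comes entirely from culture.

How well should that transfer? As background biology, mast cells in skin carry IgE and sit in a different metabolic environment, while yours are unsensitized. Ionomycin also forces acute degranulation, which could dim cells simply by emptying them. A short-lifetime cell in healthy dermis needn't be in that state at all. A shorter lifetime does imply less light when the same fluorophores are quenched, but a cell's signal depends on which fluorophores it contains and how much of each. Melanin, for example, can be bright with a very short lifetime at this wavelength, although your morphological checks should reduce confusion with pigmented cells.

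So the short-lifetime cells in skin could be as bright as the others, or brighter, and a factor of 1.4 is little margin. The ones you locate most easily will also tend to be the brightest. Choosing the shortest exposure and highest threshold around them removes whatever slack remained. I can't say the ordering will reverse, but it is a credible risk that bears directly on your proportion, and with one visit each, photons you didn't collect are gone.

The first five volunteers can settle this, provided we look for both classes. I would image them at the same power with the longest exposure that safety and motion allow, and use a permissive threshold, identifying cells by morphology before classifying their decays. Then I would lock settings that detect and fit the dim end of whichever class proves fainter at each depth. I wouldn't go ahead on short-lifetime cells alone, but with that change I would be comfortable starting.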